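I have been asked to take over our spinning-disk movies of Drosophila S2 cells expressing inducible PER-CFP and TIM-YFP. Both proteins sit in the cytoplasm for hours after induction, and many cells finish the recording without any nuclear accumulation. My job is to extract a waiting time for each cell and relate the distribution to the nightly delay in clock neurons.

Before timing anything, I need to know whether these cells can import the proteins. TIM carries PER in using importin α1, and some S2 sublines appear to have too little. Extra importin doesn't seem to change period in flies, so I could be filming a culture bottleneck. I'll co-transfect constitutively expressed, full-length importin α1 or empty vector, film both from induction, and compare onset and final nuclear fraction. Earlier or fuller entry would mean import capacity contributes to the wait. A real timer could remain, but that claim needs pacemaker neurons.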